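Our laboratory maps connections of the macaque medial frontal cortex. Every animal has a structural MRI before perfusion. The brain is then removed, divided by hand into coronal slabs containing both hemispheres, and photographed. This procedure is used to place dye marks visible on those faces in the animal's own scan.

1. Draw a 3D mask for each hemisphere. Fissure movement and probable fore-and-aft slippage can put neighboring medial marks at different scan depths, defeating a shared smooth surface.
2. Downsample the grayscale photograph to voxel size and score matches by MIND descriptor distance, because local structure carries across modalities.
3. For each mask separately, find the rigid pose, then the affine fit, then in-plane shifts at about 32 control points. Each initializes the next.
4. Complete both runs by solving for depth and in-plane shifts at once, so that true depth replaces spurious stretching. Permit more than 3 mm, as human material can require about twice that.
5. Form T = wT_left + (1 − w)T_right, fading w from one to zero through the midline. A hard switch would leave a seam beside our marks.
6. Review gray-white contours and the Jacobian to catch mismatches and folds.
7. Measure independent landmark errors before reporting coordinates, because evidence for blending is visual and these settings come from human brains.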